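Two contacts clasp the head of the adhesion protein vinculin to its tail. Weaken just one and the protein remains too tightly shut to form droplets with its partner, talin. Judged by droplets, that contact seems to hold nothing.

Lamins, which line the nucleus, can also be doubly secured, by assembly into a mesh and by a fatty tether. A mutant that assembles poorly may therefore look correctly placed. With either protein, the surviving attachment hides the value of the broken one.

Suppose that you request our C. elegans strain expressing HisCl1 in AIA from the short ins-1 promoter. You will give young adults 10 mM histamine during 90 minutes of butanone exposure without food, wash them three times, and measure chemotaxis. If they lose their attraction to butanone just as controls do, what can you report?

Your design interrupts one element and observes only the finished behavior, which will persist if something else can sustain it. AIA is the weakened contact here, and other neurons are probably the one still holding. Calling AIA uninvolved would be a false negative. You could report only that this driver produced no detectable defect, leaving both compensation and incomplete silencing open.

We recommend also ordering a broad gcy-28d::HisCl1 line, since one reaching AIA and several other neurons nearly eliminates this learning. Expression varies between transgenes, so score yours. Because nobody can name the circuit's second contact, establish specificity by subtraction. Inject sense and antisense HisCl1 plasmids at equal concentrations, using the long ins-1 promoter to spare AIA. Target GFP the same way to see which cells are affected, watching ASI especially. Learning that returns on histamine supports a circuit that includes AIA.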